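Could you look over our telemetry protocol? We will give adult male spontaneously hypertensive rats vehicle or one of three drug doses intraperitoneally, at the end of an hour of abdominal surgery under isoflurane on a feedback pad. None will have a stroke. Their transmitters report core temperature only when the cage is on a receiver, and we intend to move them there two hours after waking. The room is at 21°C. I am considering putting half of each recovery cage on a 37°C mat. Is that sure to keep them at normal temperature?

A trace that begins at two hours could lead you to report normal temperatures in rats that have already been cold. In unwarmed cages at about 21°C, rats like yours can lose 2–3°C within about an hour of waking, even on vehicle and despite the surgical pad.

No, the mat is not sure to hold them at normal temperature. It does keep rats warmer than unheated recovery, but you must measure whether that is enough in your room and with your drug.

House each rat singly, half over the 37°C mat, for six hours. Arrange for the receivers to record from waking, confirm that they work with the mats in place, and log the air temperature beside the cages.

Begin with four to six rats, including some on the top dose, and inspect the readings at waking and at 20, 45, 60, 90 and 120 minutes. Above about 38.5°C, reduce heating and look for fever. If any rat falls below about 36°C, adjust the warming and repeat before starting the dose series.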